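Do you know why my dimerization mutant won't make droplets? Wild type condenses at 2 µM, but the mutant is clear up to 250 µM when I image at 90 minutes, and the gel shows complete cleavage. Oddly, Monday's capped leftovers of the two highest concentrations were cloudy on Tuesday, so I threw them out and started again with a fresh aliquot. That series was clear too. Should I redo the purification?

I wouldn't repurify yet. Monday's cloudy tubes suggest that your mutant does assemble at high concentration, but too slowly to see at 90 minutes. Losing dimerization can raise the condensation threshold enormously, and weakly interacting proteins can stay clear for many hours after complete cleavage, probably because they nucleate slowly. The cloudiness could also be aggregation, with microbial growth less likely.

If you still have the second series and it has stayed sealed, image it now. Otherwise, repeat the series in sealed tubes at constant temperature alongside wild type, uncut mutant and buffer with protease, checking at 90 minutes and about 12, 24 and 48 hours. Round droplets that fuse and dissolve on dilution indicate condensation, whereas persistent clumps or fibers indicate aggregation.

Keep anything cloudy, spin it and run the pellet and supernatant on a gel. Repurify if it has degraded. If it is intact and forms droplets, compare both proteins at the same late time, once their apparent thresholds stop falling, and report that time. Your 90-minute images don't show that the threshold is above 250 µM.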